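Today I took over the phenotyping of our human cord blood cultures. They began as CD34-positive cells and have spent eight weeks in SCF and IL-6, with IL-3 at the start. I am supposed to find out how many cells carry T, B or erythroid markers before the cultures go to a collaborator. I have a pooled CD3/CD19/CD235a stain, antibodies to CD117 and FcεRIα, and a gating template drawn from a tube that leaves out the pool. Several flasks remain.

Dim lineage signals can arise when weeks in SCF produce mast cells, which hold antibodies regardless of specificity, apparently through their granules. Fc block may not prevent this. My template tube omits the pool, so it cannot reveal that binding, and I could report lymphocytes that do not exist.

I need a tube containing the whole panel, with each pooled antibody swapped for a control of the same isotype, fluorochrome and concentration. My boundary goes above its dim population, perhaps at the 99.5th percentile.

All tubes get heparin with the Fc block, apart from one extra isotype tube. I will choose the lowest dose that brings isotype staining near the omission control without dimming true positives in fresh cord blood, which must still clear my gate.

The evidence I know is qualitative and from mouse cultures, so I must check that the dim events here are CD117-bright and shrink with heparin. FcεRIα can be weak on cord blood mast cells. I will report mast cells separately from other lineage-negative cells.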